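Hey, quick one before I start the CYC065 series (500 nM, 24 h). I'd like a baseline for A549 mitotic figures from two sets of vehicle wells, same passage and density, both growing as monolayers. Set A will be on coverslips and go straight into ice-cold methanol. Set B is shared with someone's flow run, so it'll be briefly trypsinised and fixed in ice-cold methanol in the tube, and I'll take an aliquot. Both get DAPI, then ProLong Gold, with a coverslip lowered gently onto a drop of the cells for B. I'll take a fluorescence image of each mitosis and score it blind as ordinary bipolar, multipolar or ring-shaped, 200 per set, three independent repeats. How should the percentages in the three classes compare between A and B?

My first thought is that the cells are biologically the same, and brief trypsinisation should do little to their spindles. But I'm scoring a two-dimensional view of a three-dimensional object, so I need to consider orientation.

In a monolayer, the spindle usually lies roughly parallel to the glass, so I see the metaphase plate edge-on as a bar. Cells fixed in suspension lose that reference and settle at nearly random angles. Viewed along the spindle axis, a normal plate looks like a disc or ring, especially in late prometaphase when chromosomes surround the spindle. A gently lowered coverslip won't restore the alignment.

Is that frequent enough to matter? With random orientation, about 13% of spindles point within 30 degrees of the viewing axis, and 23% within 40 degrees. Even allowing for other mitotic stages and filled discs, that should show among 200 figures. Set A will have some prometaphase rosettes, but few face-on metaphases.

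I also wonder about losing loosely attached mitotic cells during rinses. That could shift the stage mix, but with gentle handling I'd expect a smaller effect.

So I expect B to show more rings, by very roughly 5 to 15 percentage points, and correspondingly fewer ordinary bipolar figures. Multipolar figures should stay uncommon in both, though harder to call in B. The extra rings would reflect viewing angle, so I wouldn't pool the sets. I'd use coverslips for both the baseline and CYC065 series, and check rings with z-stacks and pericentrin staining, looking for one pole above and one below.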